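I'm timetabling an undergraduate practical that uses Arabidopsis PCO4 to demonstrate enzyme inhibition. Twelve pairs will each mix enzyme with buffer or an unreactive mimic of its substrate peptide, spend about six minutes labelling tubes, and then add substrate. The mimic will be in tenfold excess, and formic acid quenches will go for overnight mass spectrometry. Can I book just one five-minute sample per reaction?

The number of samples depends on something in that labelling break, when the enzyme sits with a ligand that fits but can't react. Such a wait isn't necessarily neutral, because the enzyme may carry the effects of binding into the reaction that follows.

For PCO4, preincubation with a mimic can lift the rate to several times that of the buffer control, probably by leaving it in a more active shape. Your class could conclude that the inhibitor is an activator. Fast reactions also use up substrate sooner, so a lone five-minute sample may not give a rate at all.

Have the students put the mimic in the substrate tube, so that the enzyme receives both at once. Aim for final concentrations of 0.1 µM enzyme, 20 µM substrate and 200 µM mimic. Rehearse it yourself, with preincubation as a separate condition and with buffer and unrelated-peptide controls for each order, since many mimics inhibit poorly even when added with substrate. Quench at 0, 0.5, 1, 1.5, 2 and 5 minutes. Then book at least three samples per student reaction, within the linear range that you find for simultaneous addition.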